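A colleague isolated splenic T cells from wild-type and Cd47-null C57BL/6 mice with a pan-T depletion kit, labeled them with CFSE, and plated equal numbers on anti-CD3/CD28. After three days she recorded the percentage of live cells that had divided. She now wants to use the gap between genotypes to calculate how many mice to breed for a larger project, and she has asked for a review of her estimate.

These percentages come from whatever cells the kit leaves behind. Cocktails that remove NK cells through CD49b, CD11b and B220 miss immature NK cells lacking all three, and Cd47-null spleens hold more of them. They also divide in stimulated cultures, especially when they lack CD47. Her gap may therefore partly reflect NK cells, making it an unsafe basis for a breeding plan.

She should first run a pilot, staining both genotypes for viability, CD3, CD4, CD8 and NK1.1 before labeling and again at harvest. She should compare CD3−CD4−CD8−NK1.1+ cells as a percentage of live singlets, and plate the desired T-cell number divided by the CD3+ fraction. Because stimulation lowers surface CD3, she should read CFSE within NK1.1-negative CD4+ and CD8+ cells.

If carryover differs, she should confirm the gap with identically sorted T cells from both groups, since gating cannot undo effects on neighboring cells. The size of this error is not established, so she should compare her gated and ungated values. The confirmed T-cell difference and its variability then go into the sample-size calculation.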